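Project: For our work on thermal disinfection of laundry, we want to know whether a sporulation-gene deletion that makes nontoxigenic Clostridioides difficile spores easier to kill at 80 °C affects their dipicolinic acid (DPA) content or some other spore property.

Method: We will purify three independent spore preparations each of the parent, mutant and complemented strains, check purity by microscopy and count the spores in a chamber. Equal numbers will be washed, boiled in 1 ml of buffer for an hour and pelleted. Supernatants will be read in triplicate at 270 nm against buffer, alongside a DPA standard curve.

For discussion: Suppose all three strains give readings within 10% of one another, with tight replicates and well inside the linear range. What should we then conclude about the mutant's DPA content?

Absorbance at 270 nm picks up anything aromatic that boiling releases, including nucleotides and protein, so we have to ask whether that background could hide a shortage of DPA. Nothing in our design excludes it. A buffer blank removes only the buffer's absorbance, and the standard curve cannot tell us what share of an extract's signal is DPA. We would be assuming that the mutant has the same background as its parent, when we already know that its spores are abnormal. They might carry or shed more absorbing material, and washing and microscopy would not reveal that. Tight replicates would reproduce such a bias, while the complemented strain would match the parent either way.

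Matching readings would therefore leave DPA content unresolved, with even a large deficit still possible. We should split each preparation into equal boiled and unboiled aliquots, to see how much signal boiling actually releases, and measure both supernatants by terbium fluorescence, which is far more selective for DPA. A known DPA spike will show whether the buffer or extract suppresses that signal. We should turn to other spore properties only if the DPA per spore still matches by this assay.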